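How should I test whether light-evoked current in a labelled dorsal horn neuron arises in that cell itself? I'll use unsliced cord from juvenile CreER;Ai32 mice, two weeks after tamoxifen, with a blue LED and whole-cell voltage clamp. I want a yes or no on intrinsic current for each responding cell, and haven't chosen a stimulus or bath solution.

Best answer: You're testing fairly soon after activating a gene, when its product may still be scarce. That spoils experiments in which the product must push something over a threshold. Induced Ai32 can take about three weeks to fire neurons, probably because opsin is still building up, so early searches for their synaptic partners can come up empty.

Your question involves no firing threshold. The current may well be smaller than it would be later, but a small intrinsic current is still intrinsic, and you are classifying only cells that respond.

Go ahead at two weeks with the standard test. Hold at −70 mV, give a 500 ms light step, and repeat with tetrodotoxin and synaptic receptor blockers. Score yes if an inward current starts almost immediately with the light and survives the drugs.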